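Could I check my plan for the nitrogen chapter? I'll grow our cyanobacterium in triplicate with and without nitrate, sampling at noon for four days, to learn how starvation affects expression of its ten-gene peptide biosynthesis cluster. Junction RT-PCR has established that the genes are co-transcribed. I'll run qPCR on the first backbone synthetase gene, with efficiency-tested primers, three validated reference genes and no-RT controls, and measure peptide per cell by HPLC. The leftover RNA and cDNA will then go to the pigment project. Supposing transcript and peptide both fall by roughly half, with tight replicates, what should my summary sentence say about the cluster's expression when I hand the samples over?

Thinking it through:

Tested primers, three validated references and no-RT controls make a twofold fall in the measured transcript credible, and noon sampling limits daily rhythm as an explanation. The uncertain step is extending one amplicon to ten genes.

A cluster built around peptide synthetases typically spans tens of kilobases. At a few tens of nucleotides per second, polymerase needs perhaps ten to thirty minutes to cross it, whereas bacterial messages often decay within minutes. Much of the RNA therefore probably exists as separate stretches whose abundance depends on local decay, early termination and any internal promoters. Nitrogen starvation can alter all three. Junction RT-PCR shows that some molecules bridge neighboring genes, but a small percentage of readthrough would suffice for a band. Downstream tailoring or transport genes could thus stay level or rise while the first synthetase falls.

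Does the matching peptide result close that gap? It does not, because one residual division with little new synthesis would halve peptide per cell, and amino acid shortage or export could also lower it. Even if the synthetase decline caused the fall, that would reveal little about the other nine transcripts.

Uneven responses are a real risk, though these data cannot say whether they occur. The supported sentence is: "Under nitrate deprivation, transcript abundance of the first backbone synthetase gene and peptide content per cell both fell by about half relative to nitrate-fed controls; the other nine genes were not quantified." Before the handover, keep enough cDNA from every sample to assay those nine, since that modest amount of qPCR will determine whether the chapter can say that the whole cluster was downregulated.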